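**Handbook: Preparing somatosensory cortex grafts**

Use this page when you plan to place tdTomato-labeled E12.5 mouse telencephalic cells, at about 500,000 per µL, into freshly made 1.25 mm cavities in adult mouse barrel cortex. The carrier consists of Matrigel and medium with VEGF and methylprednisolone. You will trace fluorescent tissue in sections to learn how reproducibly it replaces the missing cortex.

1. Mix Matrigel and medium 1:4. This produces larger grafts than either 1:3 or 1:5.
2. Resist enriching it for firmness. At 1:2 or 1:3, sizes are less uniform and gaps are common, for reasons still unsettled.
3. Graft several mice with 1:4 and several with your customary mix, keeping everything else equal, because outcomes differ from lab to lab.
4. Measure area, gaps and variability at two weeks on coded slides, so that expectations cannot sway you.
5. Stay with 1:4 unless the customary mix equals or beats it.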